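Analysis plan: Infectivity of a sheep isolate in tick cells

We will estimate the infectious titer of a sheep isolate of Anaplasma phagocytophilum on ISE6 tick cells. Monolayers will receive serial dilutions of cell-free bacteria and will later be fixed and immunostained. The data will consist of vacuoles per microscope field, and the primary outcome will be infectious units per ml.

Only wells arrested before bacterial release will be analyzed, because release empties primary vacuoles, creates secondary ones and can lower counts severalfold. In RF/6A cells, it starts around 18 h, and 105 µM chloramphenicol added at 16 h preserves vacuoles for counting at 24–26 h.

That schedule is unverified in tick cells. We will first identify the onset by transferring hourly supernatants to uninfected cells, then apply chloramphenicol from about two hours before onset until fixation. We will confirm that vacuoles remain full and counts track dilution. Untreated counts will not be rescaled.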